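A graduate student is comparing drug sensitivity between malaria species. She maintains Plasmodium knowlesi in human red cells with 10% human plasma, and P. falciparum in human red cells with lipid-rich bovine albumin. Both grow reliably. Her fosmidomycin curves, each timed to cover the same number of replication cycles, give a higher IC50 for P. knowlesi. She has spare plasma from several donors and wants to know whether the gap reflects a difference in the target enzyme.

**1. Why is it too early to attribute the gap to the enzyme?**

Species and lipid source changed together. When fosmidomycin blocks isoprenoid synthesis, P. falciparum can sustain protein prenylation by phosphorylating prenols from its surroundings. A medium with just 10% human plasma offers enough protection that stripping its lipids lowers the IC50 around threefold. Geranylgeraniol is the likely, but unproven, factor. Reliable untreated growth reveals nothing about this supply, and the drug's low protein binding does not exclude it.

The estimate has narrow support even in P. falciparum, so she must measure whether it carries over to P. knowlesi.

**2. What should she do at the bench?**

Above all, she should test both species in matched media. She divides each donor's plasma, leaves one portion whole and delipidates the other. After dialyzing away the solvent, she supplements the delipidated medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol, and checks that both species grow in it.

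For each species, she finds the whole-plasma IC50 and calls one third of it C. She pilots the delipidated arm in twofold steps from C/16 to 16C, adjusting to capture both plateaus. She then runs the paired media simultaneously, calculates IC50(whole)/IC50(delipidated) for every donor, and averages the logarithms.

An extra arm with 5 µM geranylgeraniol tests for salvage. It needs higher drug doses, since rescue can exceed tenfold in albumin medium. A P. falciparum prenol kinase knockout, if available, needs much lower doses. It should show no rescue and little shift. If it shifts like its parent, residual solvent or another cause is likely.

**3. Would a gap that survives delipidation prove an enzyme difference?**

No. Incomplete extraction or red cells may still supply prenols, and the species might use them unequally or differ in drug uptake. Moving both into lipid-rich albumin would match their conditions, but that supplement also contains geranylgeraniol. She should report each IC50 with its medium and test the enzyme hypothesis on purified proteins.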